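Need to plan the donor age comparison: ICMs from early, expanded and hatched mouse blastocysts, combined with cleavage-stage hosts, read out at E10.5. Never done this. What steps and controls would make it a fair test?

The main trap is orientation. Once an ICM's primitive endoderm has formed a layer, place that face against the host. Left facing outward, it stays where trophectoderm should be, and the embryos cavitate and implant but then fail, mimicking lost potency.

Keep the hosts constant and run all three donor ages in every session, so that age isn't confounded with day. I would aggregate single ICMs with E2.5 eight-cell CD-1 embryos, using one donor strain with a ubiquitous red reporter plus Pdgfra-H2B-GFP to show the endoderm.

Stagger matings to collect at roughly E3.25, E3.75 and E4.25 to E4.5, and classify by cavity size and zona status. Avoid ageing only the oldest group in culture. Isolate all ICMs by the same immunosurgery, and stain spares for CDX2, SOX2 and GATA4 to count residual trophectoderm, epiblast and primitive endoderm. Remove host zonae with acid Tyrode's. Join all pairs in M2 with 300 µg/ml phytohaemagglutinin, orienting layered ICMs under fluorescence. Rinse, place in depression wells in KSOM under oil, recheck orientation and culture overnight. Record incorporation and any surface GFP, then transfer 12 to 16 per 2.5 dpc recipient, with one group per female. Count E10.5 from the recipient's plug.

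Older ICMs are also bigger. Use whole ICMs for the main comparison, then test any deficit by injecting equal numbers of dissociated cells into eight-cell hosts. If injection is unavailable, aggregate size-matched clumps. Include zona-free hosts alone to measure background loss and autofluorescence, and treat early ICMs as your positive control.

Pilot about ten aggregates per age without transfer. Freshly flushed late ICMs may behave differently from culture-aged ones, so confirm at 48 hours that continuous CDX2-positive trophectoderm encloses them. Then plan 50 to 60 per age over at least three sessions, using four or more recipients each. That may give only 20 to 25 conceptuses per group, enough for large differences only.

Score blind, examining fetus, yolk sac and placenta separately, and quantify contribution by flow cytometry. Separate yolk sac endoderm from mesoderm, since older donors may contribute only to the endoderm. Report aggregates made, transfers, implantations, resorptions and chimaeras, so that losses aren't hidden, and account for recipient and session in the analysis.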